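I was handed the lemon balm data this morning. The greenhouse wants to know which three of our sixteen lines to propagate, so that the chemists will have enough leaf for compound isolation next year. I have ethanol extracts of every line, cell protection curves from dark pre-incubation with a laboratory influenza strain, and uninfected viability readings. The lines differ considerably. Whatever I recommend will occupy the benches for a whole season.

What would I actually be selecting for? These are leaf extracts and influenza is enveloped, so traces of pheophorbide A could explain a winner completely, darkness notwithstanding. We might spend a season growing a commonplace chlorophyll breakdown product. Most lines will contain some, so I need amounts.

I'll request HPLC at 650 nm against an authentic standard, plus three independent titrations of pure pigment with our virus, cells and lighting. I'll fit P(c) = c^h / (EC50^h + c^h), with h as the slope, set c to dose times pigment mass fraction, and subtract P(c) from each measured protection.

I should compare at the lowest strongly protective, non-toxic doses, and ask for more dilutions wherever the prediction saturates. Bench space goes to lines above 80% protection with the largest excess beyond measurement and prediction error. Before planting, I'll see whether that excess survives partitioning between ethyl acetate and water. It could still be tannins.

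Other labs have had mixed results with this, so my first check is whether the pigment does anything here at our concentrations.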